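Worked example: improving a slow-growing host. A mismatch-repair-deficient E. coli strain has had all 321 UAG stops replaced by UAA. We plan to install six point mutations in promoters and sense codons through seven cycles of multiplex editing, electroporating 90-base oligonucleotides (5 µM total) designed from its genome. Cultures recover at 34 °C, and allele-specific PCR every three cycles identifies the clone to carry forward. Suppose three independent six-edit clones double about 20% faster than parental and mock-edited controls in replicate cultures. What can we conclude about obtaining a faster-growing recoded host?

Your strain will accumulate spontaneous mutations during seven cycles without mismatch repair, so some improvement could come from unintended adaptation. To explain the whole result, though, similarly large gains would have to arise in all three independent edited lineages while missing the mock-edited controls. That is much less likely than a benefit from the shared edits.

You might also wonder whether faster growth comes from undoing the recoding. Your oligonucleotides were designed from the recoded genome, so any that overlap a replaced stop will preserve UAA. Spontaneous reversion at one of those 321 positions should be rare over this many generations, and is an implausible explanation for three matching gains.

You can conclude that you have obtained a recoded host that doubles about 20% faster under the tested conditions, very probably because of the six-edit set. The result doesn't show which edits contribute or whether all six are needed. Sequencing the clone you bank will document the retained recoding and any background mutations.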